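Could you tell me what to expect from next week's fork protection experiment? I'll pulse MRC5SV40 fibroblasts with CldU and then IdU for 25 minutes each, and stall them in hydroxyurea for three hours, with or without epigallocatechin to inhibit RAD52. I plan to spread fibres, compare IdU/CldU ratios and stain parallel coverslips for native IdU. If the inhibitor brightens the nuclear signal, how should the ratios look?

A quick reading of those ratios would call the forks protected and miss MRE11-dependent degradation. Expect brighter native IdU staining without significant shortening on ordinary spreads. With an S1 nuclease protocol, however, inhibited cells have shorter tracts than controls. MRE11 probably removes one nascent strand of a reversed fork, leaving its partner to preserve the length until S1 digests it, although cutting at gaps or the extra handling could also explain the difference.

Divide both control and inhibited cultures among direct spreading, a buffer-only mock digest and an S1 digest. This comparison matters most. Follow the whole procedure before changing any of it.

1. Label and stall as planned, adding matched dishes and coverslips with 50 µM mirin to inhibit MRE11. Keep within four hours of hydroxyurea, before double-strand breaks accumulate.
2. Spread the direct samples as usual.
3. Permeabilise the others for 5–10 minutes in 100 mM NaCl, 10 mM MOPS pH 7, 3 mM MgCl₂, 300 mM sucrose and 0.5% Triton X-100.
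4. Wash with PBS, then S1 buffer (30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl, 5% glycerol, pH 4.6).
5. Incubate for 30 minutes at 37°C with 20 U/mL S1, or buffer alone for the mock.
6. Wash with S1 buffer, then 0.1% BSA in PBS. Scrape, pellet and spread.

Compare inhibited cells with controls within each preparation. Shortening confined to S1 means the tracts contain single-stranded DNA that direct spreading misses. Shortening in the mock but not the direct spreads points to handling.

Expect mirin to reverse both the brighter staining and the S1 shortening, supporting MRE11 dependence. Judge fibre rescue in the S1 samples, because mirin shortens conventional tracts in these inhibited cells. Seed enough dishes for all three preparations, and make your call on protection from the complete set.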